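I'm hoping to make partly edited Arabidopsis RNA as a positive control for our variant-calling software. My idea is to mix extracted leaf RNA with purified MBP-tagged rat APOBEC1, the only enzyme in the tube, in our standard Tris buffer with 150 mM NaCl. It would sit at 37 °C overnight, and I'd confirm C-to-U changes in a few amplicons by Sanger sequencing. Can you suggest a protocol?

Near-physiological buffer is the customary choice, but it can hide this enzyme's activity. Without cofactors, purified rat APOBEC1 can lose all Sanger-visible editing at 75 mM NaCl, or at 25 °C. Your material may behave differently, since the evidence concerns one nanobody fusion on one RNA and other labs report mixed results. Start at 37 °C with about 20 mM NaCl, including carryover. Alongside, run 75 and 150 mM, a low-salt tube at 25 °C and an enzyme-free control. Cold, salty buffer may not stop editing fully, so extract promptly. Scale up whichever condition edits best.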